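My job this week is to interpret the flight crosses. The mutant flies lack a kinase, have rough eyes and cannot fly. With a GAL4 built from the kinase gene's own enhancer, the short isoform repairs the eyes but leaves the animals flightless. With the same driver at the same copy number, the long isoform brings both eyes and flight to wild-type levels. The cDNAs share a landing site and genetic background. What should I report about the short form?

A gene's own enhancer fragment can sometimes disrupt a behavior by itself and mask rescue, even as anatomy recovers. I would worry about that if flight stayed poor in every rescue carrying the fragment. Here the long-isoform flies carry it at the same dose and fly normally, so the driver permits flight and reaches enough cells. I'll treat this as an ordinary isoform comparison. After checking that the two proteins accumulate to similar levels, I'll report that the short form supports eye development but is insufficient for flight under these conditions.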